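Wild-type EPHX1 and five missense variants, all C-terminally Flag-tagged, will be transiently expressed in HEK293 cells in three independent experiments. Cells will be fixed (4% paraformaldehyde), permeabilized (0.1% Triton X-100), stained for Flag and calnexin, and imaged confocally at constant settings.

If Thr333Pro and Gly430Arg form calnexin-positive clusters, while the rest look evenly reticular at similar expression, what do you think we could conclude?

The first consideration is whether the tag could create the pattern. Flag adds eight hydrophilic residues, about 1 kDa, to a protein of roughly 50 kDa, at the opposite end from its N-terminal membrane anchor. The same tag is present on wild type and on three variants that remain reticular. To explain the clusters, it would have to cause clumping only in combination with two particular substitutions. That is possible but unlikely, and would still imply that those substitutions alter the protein. Introducing proline or replacing glycine with arginine offers a much simpler route to disturbed folding.

Overexpression could also saturate folding and disposal. As a rough estimate, transient transfection gives one to ten million copies per cell, comparable to or above the abundance of an individual chaperone such as calnexin. Production over a day or two could therefore outrun clearance of a poorly folding protein. However, the other four constructs impose a similar load without clustering. High expression may enlarge the clusters, but does not explain their restriction to two variants.

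Resolution limits the interpretation more than the observation. Confocal imaging resolves roughly 250 nm laterally, whereas ER tubules are about 50 to 100 nm wide and the enzyme is only several nanometres across. Clusters are readily distinguished from a network, but overlap with calnexin cannot prove binding or separate protein aggregates from locally reorganized ER membrane.

The reasonable conclusion is that Thr333Pro and Gly430Arg specifically alter EPHX1 distribution, causing it to accumulate in ER-associated clusters in these cells, consistent with misfolding and aggregation. The other three variants show no visible localization defect, although they could still be catalytically impaired. Detergent solubility and epoxide hydrolase assays would test aggregation and loss of function, while clustering at native expression in patient cells would remain to be shown.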